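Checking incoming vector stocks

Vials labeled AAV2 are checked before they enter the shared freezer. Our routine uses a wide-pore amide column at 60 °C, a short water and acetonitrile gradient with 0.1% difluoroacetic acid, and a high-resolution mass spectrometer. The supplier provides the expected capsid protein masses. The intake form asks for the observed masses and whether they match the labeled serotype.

A hot HILIC column causes trouble when fluorescence areas are used to count AAV2 subunits, because overlapping VP1 is credited to VP2. That measurement belongs near 25 °C. Intake depends on masses alone, so follow the routine as written.

1. Keep the oven at 60 °C. It permits short runs, and the spectrometer distinguishes VP1 from VP2 even when they elute together.
2. Inject a blank before each stock. Protein left over from the previous vial could otherwise confuse the identification.
3. Deconvolute spectra across the whole capsid protein window. VP1 and VP2 are much less abundant than VP3 and would be missed if you examined only the tallest peak.
4. Compare each mass with its expected value, using the instrument's established tolerance. Allow for N-terminal processing and acetylation, since these normally shift capsid protein masses.
5. Accept the stock when all three match, and hold it if a mismatch remains unexplained. A mismatch may indicate a labeling error.
6. Enter the masses and verdict on the form, and archive the spectra so that the assignment can be reviewed.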